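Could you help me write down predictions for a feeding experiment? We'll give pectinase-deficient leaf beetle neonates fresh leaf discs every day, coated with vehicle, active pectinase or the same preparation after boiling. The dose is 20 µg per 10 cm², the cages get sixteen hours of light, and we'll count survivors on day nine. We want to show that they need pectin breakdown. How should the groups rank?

Think about your third group before pencilling it in beside vehicle. Disabling an agent leaves its substance behind, and sheer substance can move a measurement. People studying gut cell layers see something comparable: live yeast raise the layer's electrical resistance, as though tightening its seals, but harmless and harmful species both do it, possibly just by settling on top.

What remains on your discs after boiling is protein that a larva can reach without breaching a cell wall. For animals that struggle with those walls, a little may count for a lot. If you expected no benefit, you could mistake their improved survival for failed boiling, and if you quoted active against vehicle, you would overstate what pectin breakdown does.

So predict active first, boiled in between and vehicle last. In these larvae that small dose does give partial rescue without catalysis. Nutrition is the probable reason, though it is unproven. Add a fourth group on serum albumin, also at 20 µg per 10 cm² daily in the same wetting agent, and assay the boiled stock for activity. Albumin and boiled enzyme should come out about level. If boiled does better, look for residual activity or contaminants. Otherwise, report albumin's gain over vehicle as the protein effect, and active enzyme's gain over boiled as the catalytic effect.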